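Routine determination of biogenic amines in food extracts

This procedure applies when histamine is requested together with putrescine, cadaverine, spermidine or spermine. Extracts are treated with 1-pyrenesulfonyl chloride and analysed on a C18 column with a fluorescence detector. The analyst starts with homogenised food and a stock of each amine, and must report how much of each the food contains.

Assign peaks before building any calibration. The four linear amines give one peak each, but histamine can appear at three distant positions even when labelling is complete. Steps 3 to 5 therefore deserve the most care.

1. React with a few hundredfold excess of reagent for 15 minutes at 60 °C and about pH 9.6, then add proline to consume the remainder. Stay below pH 10 to preserve signal.

2. Set excitation to 350 nm and emission near 486 nm. This selects the excimer emission of products bearing several pyrenes, including those of histamine.

3. Chromatograph single-amine standards at several levels, and compare them with a reagent blank from start to finish. Keep each excimer peak that tracks concentration. In a mixture, histamine's two early peaks would pass for impurities. The pattern rests on little evidence, so record the count and times you actually find. Where available, use mass spectrometry: protonated, doubly labelled isomers share an m/z near 640, while a product lacking one label is 264 lower.

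4. Tune the gradient to give a resolution of at least 1.5 between cadaverine and the last histamine peak. That peak follows cadaverine closely and inflates it if they merge.

5. Define histamine response as the sum of all its confirmed areas, for standards and samples equally. Choosing only the tallest wastes an already weak signal and introduces bias if the proportions shift.

6. Determine calibration slopes in both spiked food and pure solution. Matrix can cut the response severalfold, differently for each amine, so an internal standard such as 1,7-diaminoheptane may not compensate. When slopes disagree, add known amounts before extraction, regress area on added concentration, and calculate concentration as intercept divided by slope.

7. Analyse independently spiked portions and report their recovery, because calibration in matrix can still leave histamine underestimated.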